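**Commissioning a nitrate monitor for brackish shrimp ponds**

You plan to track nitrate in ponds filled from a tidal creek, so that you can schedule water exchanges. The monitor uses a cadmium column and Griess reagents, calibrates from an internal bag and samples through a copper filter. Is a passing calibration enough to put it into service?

**Fault to anticipate:** Copper intake filters cost these analysers a fifth to most of their signal in estuarine water. The field evidence comes from one estuarine system, so the loss in ponds is unknown. Do not assume it is zero.

**Why calibration misses it:** The bag bypasses the filter. Even clean standards drawn through copper can read correctly with cadmium reduction.

**Fix:** Install a 0.45 µm polyethersulfone filter and, to be safe, plastic fittings. Scheduled filter changes may keep fouling manageable. Leave the copperised column in place. Flag any records gathered through copper, since the error varies too much for a fixed multiplier.

**If a copper part is unavoidable:** Collect fresh pond water, plus creek water at high and low tide. Measure each in triplicate through plastic, then copper, then plastic, using normal standing times. Service the monitor if the first plastic result disagrees with an independent copper-free analysis. If copper falls below that plastic result by more than replicate scatter, take it out and recheck recovery. If all match, retain it for now and keep comparing readings with independently analysed samples taken away from the inlet.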